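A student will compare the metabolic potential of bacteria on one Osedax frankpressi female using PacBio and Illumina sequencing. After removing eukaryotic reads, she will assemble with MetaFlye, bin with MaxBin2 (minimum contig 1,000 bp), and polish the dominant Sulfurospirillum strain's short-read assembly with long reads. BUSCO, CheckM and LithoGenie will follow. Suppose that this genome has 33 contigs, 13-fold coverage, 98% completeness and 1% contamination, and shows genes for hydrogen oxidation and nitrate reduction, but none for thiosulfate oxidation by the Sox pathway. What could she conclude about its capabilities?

We can ask first whether the Sox genes could simply have gone unsequenced. At 13-fold coverage, random sampling misses a base with a probability of about two in a million. Real coverage is less even, but there is little room for a whole pathway to vanish that way.

Assembly and binning are the more plausible places to lose it. If we take a genome of roughly 2.7 Mb, 33 contigs average about 80 kb, and 2% incompleteness suggests around 50 kb missing. A sox cluster spans roughly 5 to 10 kb, so it could fit, but the chance that it falls in that missing portion is only of the order of a few percent. Marker genes can overstate completeness for plasmids and islands, so we should allow a little more. Still, a break within the cluster would usually leave recognisable genes behind, and the 1 kb cutoff is far smaller than the cluster. Lacking Sox is also unsurprising for Sulfurospirillum, which typically oxidises hydrogen or formate and reduces nitrate or sulfur compounds. Searching the unbinned contigs and long reads is a cheap check, remembering that hits may belong to neighbours such as Sulfurimonas.

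She can reasonably conclude that this strain has the genetic potential to oxidise hydrogen and reduce nitrate, plausibly coupling the two for energy, and very likely lacks Sox-mediated thiosulfate oxidation. That leaves other sulfur metabolism open, and it describes the capacity of this strain from one worm, without showing which pathways are active there.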